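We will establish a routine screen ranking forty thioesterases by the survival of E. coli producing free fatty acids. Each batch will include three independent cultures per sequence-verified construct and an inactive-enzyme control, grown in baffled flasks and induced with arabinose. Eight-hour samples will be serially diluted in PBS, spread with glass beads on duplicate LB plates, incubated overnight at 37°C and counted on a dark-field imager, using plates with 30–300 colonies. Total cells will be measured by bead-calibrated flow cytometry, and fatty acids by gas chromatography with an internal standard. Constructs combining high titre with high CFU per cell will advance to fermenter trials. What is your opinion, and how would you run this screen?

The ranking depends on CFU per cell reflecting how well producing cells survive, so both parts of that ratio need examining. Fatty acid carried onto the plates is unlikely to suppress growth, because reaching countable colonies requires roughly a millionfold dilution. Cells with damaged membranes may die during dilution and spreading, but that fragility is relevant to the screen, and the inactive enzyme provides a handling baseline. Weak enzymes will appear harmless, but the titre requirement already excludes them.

What happens to cells that are damaged but still alive when they reach the agar? They count as survivors only if they form a visible colony before the plate is imaged. One night is enough for healthy E. coli, but injured bacteria can have long and uneven lags, and these cells have spent hours making a product that attacks their membranes. A cell still repairing itself would be scored as dead.

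An equal undercount in every strain would leave the ranking intact. Forty thioesterases will release different amounts and chain lengths, however, so equal recovery times cannot be assumed. A slow strain with many survivors could fall below a quick strain with few. Duplicate plates and independent cultures would agree on that wrong answer, while the inactive control would grow promptly. The size of the error is uncertain, but the same plates can reveal it at little cost.

The screen should run with one change, which is to count to a plateau. After the overnight count, hold several dilutions at room temperature without letting them dry, and recount daily. Budget about a week, continuing until no strain has added colonies for two consecutive days. Calculate CFU per cell from plates with 30–300 final colonies, and advance constructs on that figure and titre.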